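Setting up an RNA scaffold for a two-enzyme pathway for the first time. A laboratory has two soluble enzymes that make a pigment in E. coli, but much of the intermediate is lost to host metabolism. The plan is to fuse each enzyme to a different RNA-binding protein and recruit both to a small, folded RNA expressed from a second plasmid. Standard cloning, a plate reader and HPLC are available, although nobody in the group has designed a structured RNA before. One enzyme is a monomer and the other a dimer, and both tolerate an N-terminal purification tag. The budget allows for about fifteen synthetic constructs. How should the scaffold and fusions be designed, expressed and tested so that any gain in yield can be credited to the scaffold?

I would put one MS2 and one PP7 hairpin on an established three-way junction such as F30, checking the fold in RNAfold. Fuse nonaggregating coat proteins to the enzymes' N termini through flexible linkers of about 15 residues. Coat proteins bind as dimers, so give the monomeric enzyme a single-chain tandem MCP and the dimeric enzyme one PCP per subunit.

Order twelve constructs, keeping three in reserve:

- Two enzyme plasmids should encode the fused and unfused pairs.
- Six scaffolds should cover four spacings, about three base pairs apart, plus 1:2 and 2:1 hairpin ratios.
- Four controls, based on the best scaffold, should disable each hairpin, disable both, or put them on separate RNAs.

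Express the enzymes modestly from a low-copy plasmid and first confirm that the fusions are active. Titrate the RNA with an independent inducer at 25 to 30 degrees, since excess scaffold separates the enzymes.

Screen by plate reader, then measure pigment and intermediate by HPLC in at least three independent cultures, normalised to cell density. Credit the scaffold if it beats the controls at comparable enzyme and RNA levels, checked by western blot and RT-qPCR.

A single enzyme pair may give little gain because intermediates diffuse quickly. If so, spend the reserves on repeated hairpin arrays for larger clusters and a direct enzyme fusion.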